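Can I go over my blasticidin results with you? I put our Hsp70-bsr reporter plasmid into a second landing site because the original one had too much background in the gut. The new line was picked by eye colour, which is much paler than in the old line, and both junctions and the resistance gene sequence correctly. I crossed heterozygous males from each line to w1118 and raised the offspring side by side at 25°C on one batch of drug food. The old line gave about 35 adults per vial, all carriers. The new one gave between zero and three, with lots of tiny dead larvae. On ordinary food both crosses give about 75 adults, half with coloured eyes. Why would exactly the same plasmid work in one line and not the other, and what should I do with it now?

This is almost certainly a position effect: the new site expresses the resistance gene too weakly for your current dose. At 25°C you rely on leaky Hsp70 expression, which can be enough for blasticidin at one site yet need a heat shock boost at another. The paler eyes suggest that the neighbouring marker is also turned down. The old site's gut activity may even have helped protect larvae from ingested drug.

Your controls exclude the main alternatives. Carriers are fully viable on plain food, the gene is intact, and the same drug batch selects the old line properly. Some dead larvae are expected in both crosses, but in the new one the carriers are dying too.

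I'd keep the line, follow it by eye colour on plain food, and proceed in this order:

1. Check the reporter before investing more. A site that dampens the two markers may also dampen your signal, so image both lines with identical settings in the tissue you care about and in the gut. If the signal is good and you don't need drug selection, you're done.
2. If you do need selection, try heat shock, provided the promoter retains its heat shock elements. Starting 24 hours after setting up the cross, put the vials in a 37°C water bath for 30 minutes on days 1, 3, 5 and 7, then remove the parents. Submerge the vials only three-quarters to help the parents survive, and keep them at 25°C between shocks. Heat may also induce your reporter, so rear flies for imaging without heat or drug.
3. Calibrate dose and heat together, since lowering the dose alone risks escapers. Repeat the cross at zero, one eighth, one quarter, one half and the full dose, with and without heat shock, using four vials each and w1118 alone as a control. Choose the lowest dose that gives no white adults and about as many coloured ones as drug-free vials under the same heat treatment. Age flies a few days before scoring so that pale carriers aren't missed.
4. If the reporter is weak or selection remains marginal even with heat shock, move to another well-characterised site, such as attP40, attP2 or VK00033, and check gut background there. If you rebuild, give bsr a stronger constitutive promoter and insulate the reporter from it.

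Avoid breeding from the rare survivors of your unshocked drug vials, which could be escapers or carry modifiers that alter reporter expression.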